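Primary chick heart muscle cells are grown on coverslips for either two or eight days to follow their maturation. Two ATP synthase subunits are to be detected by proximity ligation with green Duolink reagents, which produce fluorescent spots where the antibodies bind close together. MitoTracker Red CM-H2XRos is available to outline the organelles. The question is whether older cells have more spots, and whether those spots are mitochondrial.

Count on coverslips without MitoTracker, and stain parallel ones for location and mitochondrial content. To see why, let N be the dye-free count per cell. Loading the dye before fixation can remove a fraction f, leaving N(1 − f). The measured ratio between ages becomes (N₈/N₂) × (1 − f₈)/(1 − f₂). The last factor cancels only if the losses match, yet dye uptake follows membrane potential, which may change with maturation. Omitting the dye makes both losses zero. Evidence on f is sparse, so to learn it, calculate 1 − stained/unstained counts at each age with identical imaging.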